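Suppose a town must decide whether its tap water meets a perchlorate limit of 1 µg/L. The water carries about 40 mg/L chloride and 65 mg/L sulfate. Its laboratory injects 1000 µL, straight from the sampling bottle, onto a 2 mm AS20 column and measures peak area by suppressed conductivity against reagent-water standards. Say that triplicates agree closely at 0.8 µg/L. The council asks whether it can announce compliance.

The telling detail is a full milliliter of untreated water, calibrated against clean standards. Near 1 µg/L, its matrix can lower readings by 30–45%, however well replicates agree. Laboratories differ, so measure your own recovery. Run the water unspiked and spiked with 1 µg/L, beside an equal standard, in triplicate. Recovery (%) is 100 × (spiked − unspiked area) / standard area. At 85–115%, keep the method. Below 85%, remove matrix anions with a barium/silver/hydrogen cartridge and recheck, since 500 µL injections quantify only to about 1.5 µg/L. Until recovery passes at a limit within the calibrated range, tell the council that 0.8 is inconclusive.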